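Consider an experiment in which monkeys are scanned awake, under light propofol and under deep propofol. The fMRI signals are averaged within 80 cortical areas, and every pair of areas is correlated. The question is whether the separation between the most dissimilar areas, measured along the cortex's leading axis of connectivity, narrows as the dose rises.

Vary the similarity kernel and connection density widely, following a plan fixed beforehand. Compute diffusion map gradients with cosine similarity at 10% density as the primary analysis, then with normalized angle at 10%, 50% and 90%. Alpha has little influence and can stay at 0.5. With so few areas, the customary pairing of normalized angle and 10% can overlook narrowing that the alternatives detect. After confirming that the graphs are connected, compare first-gradient range (maximum minus minimum) between doses within each setting. Evidence favouring any one setting is thin, so report every effect size and check that directions match.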